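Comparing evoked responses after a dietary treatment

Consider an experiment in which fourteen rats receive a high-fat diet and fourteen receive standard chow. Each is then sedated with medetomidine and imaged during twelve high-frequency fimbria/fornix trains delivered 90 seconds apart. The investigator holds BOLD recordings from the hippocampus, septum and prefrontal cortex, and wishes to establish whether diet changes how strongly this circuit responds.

A simple group mean is likely to blend two kinds of session. Roughly half show a sustained hippocampal elevation after the opening train, attributed to afterdischarges. Their hippocampal responses are also larger late in the run, so excluding early trains leaves the mixture intact.

The analyst should therefore classify before averaging. Traces are normalized to the initial baseline with slow changes retained. A reader unaware of diet divides sessions at the gap in first-response recovery times, provided one exists. This hippocampal label governs all three regions.

Each response is expressed as 100 × (signal / baseline − 1), with a 12-second prestimulus baseline. For 90-second spacing, the plateau must be located by plotting amplitude against train number. Plateau trains yield one mean per rat and region, modeled as amplitude ~ diet × state. Time to peak is treated likewise.

Diet might itself alter afterdischarge probability and bias this comparison, so state counts and an all-animal analysis accompany it. Because the approach rests on small samples and an indirect marker, electrical confirmation is desirable.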